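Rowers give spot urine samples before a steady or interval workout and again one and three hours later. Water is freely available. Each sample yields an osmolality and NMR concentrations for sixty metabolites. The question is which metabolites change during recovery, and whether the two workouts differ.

Suppose a urine volume V contains an amount m of a metabolite and an amount S of total osmoles. Concentration is C = m/V, and osmolality is approximately O = S/V. Thus C/O ≈ m/S, and water cancels.

Now suppose the reported concentration is a constant k, arising from background, fitted noise or imputation. The ratio becomes kV/S, which grows with water. Its fold change is baseline O divided by later O, so rowers going from 900 to 300 mOsm/kg show a false tripling. Unequal drinking then produces a workout effect.

Two requirements follow. First, C must be a real measurement. Examine fits in the weakest urine, count unquantifiable values per workout and time, and exclude comparisons dominated by them. Leave nondetects censored.

Second, C must follow O. Because log C ≈ log(m/S) + log O, a logarithmic plot should have a slope near one, whereas k gives zero. Real changes in m/S can flatten the pooled slope, so also plot within each workout and time. The algebra supplies no cutoff, so consider each slope's uncertainty.

Model log(C/O) only where both requirements hold, and examine dilution-independent compounds undivided.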